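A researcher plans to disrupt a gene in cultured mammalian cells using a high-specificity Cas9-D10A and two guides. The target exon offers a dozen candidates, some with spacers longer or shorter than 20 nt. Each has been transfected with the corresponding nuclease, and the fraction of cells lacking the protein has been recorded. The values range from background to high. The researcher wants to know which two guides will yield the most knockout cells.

Each recorded value arises from a chain of events. A cell takes up DNA, Cas9 binds the target, HNH cuts one strand, RuvC cuts the other, and faulty repair disables the gene. A low value does not reveal which link failed.

Knockout with D10A follows a different chain. Two complexes bind, each cuts with HNH alone, and repair acts on the two nicks. A guide limited by RuvC cutting could therefore lose its handicap. A strong partner might also compensate for a weak guide. Neither explanation is settled, but the nuclease measurement can capture neither effect. Guides that look poor in it, including extended and truncated ones, can work well in pairs. The procedure follows from this.

1. Because activity depends on the enzyme, fix the final nickase first and screen with it.
2. Because knockout is a property of the pair, list all opposite-strand, PAM-out pairs up to roughly 100 bp apart. Exclude nothing for nuclease activity or spacer length alone, and seek several partners per guide.
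3. Because transfections vary, run three independent replicates at constant total DNA. Include a non-targeting control and each guide alone. Lone nicks are mostly repaired faithfully, so those wells cannot rank guides.
4. Measure the transfected fraction T around day 3 and the knockout fraction K around day 10. If B is the non-targeting background and E is the efficiency among transfected cells, K is approximately B + T × E. Hence E = (K − B) / T.
5. Rank pairs by E, treating differences within replicate variation as ties. Since one bad pair could reflect either member, drop a guide only when all its pairs are clearly beaten.
6. Repeat the leaders and sequence across both nicks, expecting mainly deletions. Choose the best reproducible pair, with predicted off-targets breaking ties.

The evidence covers plasmid delivery at few targets and does not promise that two inactive guides will work together. Measuring E answers that for your locus.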